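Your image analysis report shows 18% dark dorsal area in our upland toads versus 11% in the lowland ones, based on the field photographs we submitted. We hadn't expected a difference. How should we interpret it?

Treat it as provisional until you have ruled out differences in the photographs. Dark area depends on which pixels fall below a brightness threshold, so shade, exposure, wet skin or soil could produce a gap of seven percentage points if conditions differed between sites.

The quickest check is to compare the areas classified as dark with the originals for about 20 toads per group. If they include shadows, or miss blotches under glare, have someone outline the markings by hand with the backgrounds and site names hidden. A gap that disappears points to measurement error, while one that persists in comparably lit photographs probably reflects the toads' appearance.

Next, check whether you sampled comparable animals. Pattern can vary with sex, size and breeding condition, and toads can darken temporarily when cold or on dark ground, pushing faint markings over the threshold. Compare within sex and size classes, and account for date and temperature if recorded. Count each toad once and plot the results by site, with confidence intervals. Several upland sites agreeing is persuasive, whereas one site of each kind shows only that two places differ.

If the difference survives, it is biologically plausible. Faster warming, ultraviolet protection and camouflage could all favour darker upland toads, but these photographs cannot separate those explanations or show that the difference is inherited.

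To settle it, photograph about 20 adults per site at three or more sites in each zone. Hold them for an hour or two on the same background at similar temperatures, rinse and blot them, and shoot RAW with fixed exposure, diffused flash and a grey card. If wart shadows still register as pigment, try briefly holding a few under shallow, clean water in indirect light without flash, which may reduce both shadows and gloss, and do so at every site if it helps. Photographing them at capture too will show how much is short-term colour change. Until then, report it as greater apparent dark area in the upland photographs.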